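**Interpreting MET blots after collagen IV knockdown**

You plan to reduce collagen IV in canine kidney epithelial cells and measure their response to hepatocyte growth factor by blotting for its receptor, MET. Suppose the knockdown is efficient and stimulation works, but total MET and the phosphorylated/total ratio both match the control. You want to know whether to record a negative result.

Most people would repeat the blot, but another whole-cell lysate still mixes accessible and internal receptor. In cultured myotubes missing ColQ, an unchanged MuSK ratio conceals a smaller surface pool and more phosphorylation per surface receptor. Whether MET behaves this way after collagen IV loss isn't established.

Repeat the experiment with companion dishes left unstimulated. Apply membrane-impermeable biotin, lyse, isolate labeled proteins with streptavidin, and quantify MET against transferrin receptor. With totals still equal, divide fold change in phospho/total by fold change in surface MET. Record both fold changes and the quotient before calling the result negative.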